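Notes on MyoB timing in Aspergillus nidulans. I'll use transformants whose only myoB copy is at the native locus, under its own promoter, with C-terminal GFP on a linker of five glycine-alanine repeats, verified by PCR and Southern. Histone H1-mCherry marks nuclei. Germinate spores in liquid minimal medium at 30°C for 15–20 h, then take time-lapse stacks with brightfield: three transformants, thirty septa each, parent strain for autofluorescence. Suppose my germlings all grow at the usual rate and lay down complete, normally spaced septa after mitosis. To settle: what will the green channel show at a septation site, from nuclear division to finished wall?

MyoB is the myosin II heavy chain, so it should follow the contractile actomyosin ring. The main question is whether GFP on the tail disturbs its assembly. Septation depends on MyoB, and the tagged copy is the only one present, so a seriously impaired fusion would give missing or incomplete septa. Normal growth and complete, normally spaced septa mean that it is doing its job. Native expression also makes overexpression aggregates unlikely, and the parent strain will identify background fluorescence.

The ring assembles after mitosis and leads the membrane inward as wall is deposited behind it. Myosin should therefore arrive before a septum is clear in brightfield, track its advancing inner edge, and leave when constriction ends. Not every nuclear division will produce a septum, particularly the earliest ones in a germling.

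At a site that does septate, the green channel should show little above cytoplasmic background while the H1-mCherry nuclei divide. Within minutes afterwards, faint cortical spots or strands should gather and condense into a ring, seen from the side as a band across the hypha, or as two dots in the middle plane. Over roughly ten to twenty minutes, the ring should constrict as the wall grows inward, shrinking to a central spot that then fades. The finished septum will remain visible in brightfield, with little or no MyoB-GFP left on it.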